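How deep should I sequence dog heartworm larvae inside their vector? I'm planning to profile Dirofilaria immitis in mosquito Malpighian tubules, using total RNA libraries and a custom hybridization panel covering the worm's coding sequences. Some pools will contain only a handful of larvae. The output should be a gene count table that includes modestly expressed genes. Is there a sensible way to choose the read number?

Most people would capture from total RNA and budget as though nearly every worm read were coding. With the related Brugia malayi in mosquitoes, that approach brings along so much rRNA that it needs about two to six times the sequencing of a poly(A)-selected capture. Labs don't all get the same result, so let a heartworm pilot decide.

Run a shallow total RNA capture of your most lightly infected pool. Map against vector and worm at once, keeping multimappers so that the repeated rRNA loci stay visible. Don't count genes that overlap rRNA as coding.

Your depth is the coding count you want, divided by the product of the worm-mapped fraction and the coding fraction among those worm reads.

If you can afford that number, stay with total RNA. If rRNA is swamping the coding reads, select poly(A) RNA from another aliquot and capture that. Poor yields from both should send you to worm abundance, bait design and annotation. A better yield from the selected aliquot means you should prepare every pool that way.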